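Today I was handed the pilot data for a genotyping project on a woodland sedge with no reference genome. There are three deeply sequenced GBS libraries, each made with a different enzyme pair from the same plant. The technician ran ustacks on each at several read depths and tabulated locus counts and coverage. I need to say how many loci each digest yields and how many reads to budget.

A hasty count could badly understate the yield if it came from cstacks, which can lose deep tags when merging samples. That would call for reclustering pooled, labelled consensuses with `ustacks -m 1`, then filtering by presence and collapsing at 98% identity. But these counts come from within single libraries of one plant, and nothing was merged. I will use the technician's table, plot loci against reads for each digest, and budget for the point where counts level off and most loci have at least eight reads.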